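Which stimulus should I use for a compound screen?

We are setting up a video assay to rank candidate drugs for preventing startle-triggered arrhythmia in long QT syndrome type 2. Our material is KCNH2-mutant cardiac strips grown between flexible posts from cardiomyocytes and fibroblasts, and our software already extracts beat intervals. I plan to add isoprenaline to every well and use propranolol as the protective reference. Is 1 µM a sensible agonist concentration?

Startle reaches the heart through nerves, and your strips contain none. A KCNH2 variant can make sympathetic neurons fire excessively. Stimulating them can provoke irregular beats, whereas 1 µM isoprenaline may even out the rhythm. Your screen could have nothing to rescue and would miss drugs acting on neurons.

Attach day-40 sympathetic organoids from the mutant line to four-week muscle, and coculture for six weeks in equal parts neural and cardiac media. Record a baseline, add 100 nM atropine to block muscarinic effects, and film while adding 30 µM nicotine. Use the first 30 seconds, because the response may be short-lived. Rank compounds against vehicle by how well they limit the rise in interbeat interval standard deviation, and verify extra beats by eye.

Do not rely on propranolol as your reference, since it can slow beating while leaving the irregularity. Try 50 µM mexiletine, although it acts on both cell types and exceeds clinical levels.

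Evidence is limited to a few variants in rings, so pilot your strips first. Check that innervated controls accelerate and that neuron-free mutants do not react to nicotine.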